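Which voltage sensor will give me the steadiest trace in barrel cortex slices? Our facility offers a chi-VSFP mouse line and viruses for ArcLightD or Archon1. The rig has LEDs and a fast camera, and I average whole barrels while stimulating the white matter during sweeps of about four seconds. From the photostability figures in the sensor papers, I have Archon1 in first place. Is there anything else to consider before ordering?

Rank the sensors using unstimulated sweeps on your own rig, and expect that Archon1 could come last. Allow for several percent of fading within a few seconds, against a couple of percent for ArcLightD and around one for chi-VSFP. Those expectations rest on little evidence and may shift with expression and wavelength.

Archon1's published stability describes individual cells under intense red laser light. With weak excitation and whole-barrel averaging, the recording is dim and includes tissue background, whose fading may be responsible.

Match the pilot sweeps to your real illumination and duration. Before filtering, compute 100 × (F_start − F_end) / F_start, and note resting brightness and absolute loss. Repeat on unlabeled slices with each filter set to assess background.

For experiments, subtract each field's unstimulated trace from its stimulated trace and divide by resting fluorescence. Confirm that this flattens another unstimulated sweep, and distrust slow signals no bigger than the leftover. Score sensitivity separately, because the sensor that drifts most may also respond best.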